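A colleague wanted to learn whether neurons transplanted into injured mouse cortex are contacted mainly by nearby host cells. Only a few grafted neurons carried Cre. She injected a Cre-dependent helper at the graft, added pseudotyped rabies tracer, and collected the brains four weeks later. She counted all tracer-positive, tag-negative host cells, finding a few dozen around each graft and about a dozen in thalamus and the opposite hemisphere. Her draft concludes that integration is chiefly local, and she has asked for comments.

The essential addition is a set of several mice with the same injury and Cre-free grafts, collected four weeks after tracer. Batches, doses, coordinates and sampling must also match, and the wait cannot be shortened because labelling accumulates.

The helper reached host tissue too, where it can leak enough TVA to admit tracer without producing a visible tag. This happens even with split-ATG constructs and sound pseudotyping. With so few starters, these cells could rival the true local inputs. Distant regions should remain clean, which the controls must confirm.

She should subtract the mean control count from the mean local count alone, divide by the mean distant count, and bootstrap animals in both groups. She should then repeat the calculation for each graft using the highest control count, although that is no absolute ceiling. Grafts that do not exceed it remain in the analysis, with local labelling described as indistinguishable from background.

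Her conclusion stands only if local cells still predominate. For now, the distant labelling supports long-range integration, but her ratio is only an upper estimate.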